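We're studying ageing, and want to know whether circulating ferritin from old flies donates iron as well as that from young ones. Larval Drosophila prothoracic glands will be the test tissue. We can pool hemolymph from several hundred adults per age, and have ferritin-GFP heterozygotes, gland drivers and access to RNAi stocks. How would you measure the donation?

Adults yield very little hemolymph, but pools that large should support small cultures. Think instead about what your tagged stock would report. It labels the outside of a large store, and such a label says little about the contents: a few dim particles can bring plenty, and full and empty ones shine alike. Your cages would offer something like one GFP per thousand iron atoms. Both ages could score zero, hiding any real decline.

In fact, ferritin-GFP can leave no detectable trace in this gland, although ferritin appears to feed it. Too little label and blocked binding are both possible explanations. Let the recipient tell you whether iron has arrived.

Knock down AGBE in the gland, which causes functional iron starvation without disrupting trafficking. Culture brain-ring gland complexes in Schneider's medium with equal volumes of untagged hemolymph, initially for 24–48 hours. Red heme-precursor fluorescence and Alas transcript should fall relative to medium alone if iron is delivered, with co-cultured fat body as your positive control. For each age, check that rescue requires iron-fed donors and survives their transferrin-1 knockdown, and that ferric ammonium citrate can't substitute. Then compare old and young by the fall in Alas, measured by qPCR, using transferrin-depleted hemolymph matched for ferritin content.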